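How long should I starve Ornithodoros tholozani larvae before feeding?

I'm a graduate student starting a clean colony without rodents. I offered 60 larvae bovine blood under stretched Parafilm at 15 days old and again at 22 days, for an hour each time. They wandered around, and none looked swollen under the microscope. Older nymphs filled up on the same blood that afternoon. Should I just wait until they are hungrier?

They are old enough already, and the likely obstacle is the Parafilm. These larvae seem to be too small to latch on as your nymphs do. Put them right into the blood and leave them overnight. It sounds as though they would drown, but you can expect roughly nine in ten to survive.

While they are still 14–32 days old, add five to 100 µL of heparinized bovine blood in a 1.5 mL conical tube. Check that the blood is *Borrelia*-negative by PCR and a week old at most. Set the tube in a 35°C water bath.

Next day, remove the blood, rinse them in three changes of phosphate-buffered saline, and let them dry on tissue. Move every swollen larva to its own tube, with two lid holes covered on the inside with breathable tape. Keep them dark at 25°C and 80% relative humidity, and give the flat ones another chance next week.

The best number of hours has not been pinned down, so track yours on a handful of tubes and scale up when you see nymphs.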